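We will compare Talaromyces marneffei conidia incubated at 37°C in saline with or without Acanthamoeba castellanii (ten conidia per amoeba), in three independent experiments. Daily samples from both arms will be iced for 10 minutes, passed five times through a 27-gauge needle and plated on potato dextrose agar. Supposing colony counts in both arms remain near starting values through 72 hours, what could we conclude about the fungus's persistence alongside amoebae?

Your saline arm shows what the conidia do alone, and with little to feed on, steady counts are what I'd expect. Substantial killing by amoebae should therefore appear as a drop in the co-culture.

I did wonder whether the amoebae would stop feeding, since starvation at 37°C encourages encystment. However, that generally takes a day or more, whereas ingestion begins within minutes to hours. At ten conidia per amoeba, they have time to encounter and take up an appreciable share, so efficient killing should still show. A quick look under the microscope would tell you how long they stay active.

Incomplete lysis is the other consideration, because several conidia trapped in one amoeba would give a single colony. That would lower the co-culture count, so it would tend to exaggerate killing and is an unlikely explanation for matching, steady counts.

You could conclude that T. marneffei remains viable alongside A. castellanii for 72 hours under these conditions, with no detectable net killing or increase in colony-forming units. Because you plate the whole mixture, this describes persistence in co-culture. A specific claim about survival inside amoebae would need the internalised fungi to be examined separately.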